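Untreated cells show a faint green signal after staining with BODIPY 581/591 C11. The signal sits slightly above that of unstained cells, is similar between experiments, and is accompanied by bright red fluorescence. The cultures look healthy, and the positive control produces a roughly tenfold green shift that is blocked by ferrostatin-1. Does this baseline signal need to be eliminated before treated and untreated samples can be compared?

No, that baseline is normal, and you can go ahead with the comparison. The unoxidised probe gives a little signal in the green channel, and some probe oxidises during handling and ordinary metabolism. Bright red fluorescence shows good loading, and a tenfold shift blocked by ferrostatin-1 shows that the assay detects lipid peroxidation with plenty of range.

Use stained, vehicle-treated cells as your reference in each experiment, with unstained cells serving only to show autofluorescence. For flow cytometry, gate on live single cells and take the median green signal or, preferably, the green to red ratio, which helps correct for differences in loading and cell size. For imaging, subtract background from each channel before calculating the ratio. Express results relative to the same day's vehicle control across at least three independent experiments.

Keep dye concentration, staining time, cell density and instrument settings constant, protect samples from light, and read them promptly. Avoid lowering the gain to hide the baseline, since keeping it on scale helps you measure small shifts.

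For each new treatment, include a ferrostatin-1 co-treatment to confirm that any increase reflects lipid peroxidation, and a treated, unstained sample in case the compound fluoresces. Measure before widespread death begins, because the most oxidised cells may otherwise be lost from the analysis.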